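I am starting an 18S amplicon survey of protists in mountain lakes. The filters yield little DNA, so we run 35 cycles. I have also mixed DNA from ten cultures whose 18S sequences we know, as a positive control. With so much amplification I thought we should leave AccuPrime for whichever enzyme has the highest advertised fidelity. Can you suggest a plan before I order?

Thirty-five cycles on a mixture of related ribosomal genes gives unfinished strands many chances to prime on the wrong template. The resulting chimeras often escape detection, and advertised fidelity does not predict their frequency. It describes base errors, which denoising reduces about tenfold anyway.

Compare AccuPrime with KAPA HiFi, which tends to keep chimeras low at high cycle numbers but can give weak yields and primer dimers. That shortlist comes from limited 16S evidence, so your 18S control must decide.

1. Sequence the control and typical lake extracts after 25, 30 and 35 cycles with each enzyme.
2. Compute every two-parent hybrid of your known sequences. Mark control reads at least three bases closer to a hybrid than to any original, and calculate 100 × marked reads / all control reads.
3. Measure base errors in unmarked reads before and after denoising.
4. See what fraction of marked reads your chimera caller recognises.
5. Choose on chimeras, denoised errors and yield from the filters. Cycle only as much as necessary, and establish a fresh baseline.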